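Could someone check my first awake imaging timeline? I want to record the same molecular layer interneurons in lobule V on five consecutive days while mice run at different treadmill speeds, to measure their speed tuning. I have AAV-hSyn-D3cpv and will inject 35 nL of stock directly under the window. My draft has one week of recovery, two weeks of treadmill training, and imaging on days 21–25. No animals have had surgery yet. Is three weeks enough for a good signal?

Three weeks is probably much too long. These cells are bright by days 3–4 and accumulate a lot of indicator. Near the injection they may stay usable only until about day 6, or day 12 with mannitol. Their axons bleb, and they die two to four days later. Build the calendar backward from that limit.

1. Choose a conservative deadline. With injection as day 0, use day 5 without mannitol or day 10 with it.
2. Work out the latest start as deadline − (sessions − 1) × spacing. Five daily sessions give day 1 without mannitol, which is unworkable, or day 6 with it. Book days 5–9 and keep day 10 spare.
3. Add mannitol to your approved animal protocol. The dose is 30 mL/kg of a 15% solution, intraperitoneally, 15 minutes before the virus.
4. Train first. Implant the headplate in an earlier surgery, and complete handling, injection habituation and your two treadmill weeks before the virus goes in. Allow about three days of recovery afterward, then refresh head fixation and map cells on days 3–4 if the mouse is well.
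5. Pilot your batch and dose before committing the cohort. From day 3, take stacks of the same cells every two to three days. Look for beaded basket axons, swollen somata and missing cells, and reset the deadline to two to three days before the first change.
6. Repeat the stacks at every session and around day 12. Flag recordings made shortly before damage, and counterbalance speed order. Check fields you have never imaged too, since damage there argues against the laser as its cause. Moderate brightness and normal resting calcium do not establish health.

The evidence behind these dates is slim. The mannitol timing assumes a window fitted 24 hours after injection, so same-day implantation may differ. Lower titers or more distant cells may give you much longer, but book early unless your pilot shows that.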